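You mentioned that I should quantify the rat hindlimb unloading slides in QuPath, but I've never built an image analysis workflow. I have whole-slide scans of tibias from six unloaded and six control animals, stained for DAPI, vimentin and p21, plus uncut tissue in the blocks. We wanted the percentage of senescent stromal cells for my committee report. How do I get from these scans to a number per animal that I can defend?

Load the scans into one QuPath project under coded names, and outline the same marrow region in each, say 1 to 3 mm below the growth plate, excluding bone and folds. Run Cell Detection on DAPI at 0.5 µm per pixel with 2 µm expansion, switching to StarDist if nuclei merge.

Create single measurement classifiers for cytoplasmic vimentin and nuclear p21, setting thresholds against no-primary controls cut from your blocks. Combine them, check against hand counts in ten fields, then use Create Script to run everything identically.

Divide double positives by all vimentin-positive cells, ideally across three sections per rat. Plot all twelve percentages and compare groups with Welch's t-test.

Report these as "p21-positive vimentin-positive cells", since vimentin also labels leukocytes and adipocytes, and p21 alone doesn't prove senescence. Staining fresh sections for CD45 and lamin B1 would strengthen both claims. Unloading also adds marrow adipocytes, whose flattened nuclei look stromal and might carry the p21. Before claiming stromal senescence, co-stain with perilipin and report cell numbers and percentage positive separately for adipocytes and stroma.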